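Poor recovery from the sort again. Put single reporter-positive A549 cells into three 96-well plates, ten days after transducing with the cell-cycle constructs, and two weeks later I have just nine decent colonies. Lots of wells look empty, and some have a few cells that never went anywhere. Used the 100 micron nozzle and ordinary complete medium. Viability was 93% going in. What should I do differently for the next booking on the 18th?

Nine colonies from 288 wells is about 3%, which is low for A549. I'd suspect missed wells and poor survival alone first, then reporter burden.

1. Check deposition. Have the operator verify alignment on the plate lid, including the corners, and use single-cell mode at a low event rate. Sort some cells onto a slide and count them to confirm delivery.

2. Improve the medium. Prefill wells with 150 µL of half fresh, half filtered conditioned medium from subconfluent A549, with 20% final serum. Leave them for a week before feeding.

3. Handle the cells gently. Harvest just beforehand, include a viability dye, add 10 to 25 mM HEPES, and incubate each plate promptly.

4. Gate on moderate expression. Skip the brightest 10 to 20%, which often grow poorly. If you use Cdt1 and SLBP reporters, cells brightest for both may be quiescent or senescent.

Include half a plate of parental cells and a hand-diluted reporter plate at 0.5 cells per well, where about 40% of wells should receive cells. If only the parentals clone well, suspect the constructs. In that case, if yours include FUCCI4's H1-Maroon1, try a version without it, since it can slow U2OS growth and might do so in A549. If hand dilution does much better per cell plated, suspect the sort. If everything struggles, check the serum and test for mycoplasma, ideally before the 18th.

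Sort five or six plates, with 100 cells in one well of each to help you focus. Collect a bulk positive tube too, so you can fall back on limiting dilution without another booking.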